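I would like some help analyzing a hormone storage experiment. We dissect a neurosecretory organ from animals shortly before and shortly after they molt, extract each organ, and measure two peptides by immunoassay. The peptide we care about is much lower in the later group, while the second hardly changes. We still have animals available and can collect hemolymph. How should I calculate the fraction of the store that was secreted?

An extract contains only the hormone in the tissue that reached the tube. If your target sits in a small region that tears away more readily at one stage, 1 − (after / before) counts lost tissue as secretion. In shore crab pericardial organs, ecdysis-triggering hormone (ETH) is concentrated in such regions, and incomplete recovery alone can mimic about 95% depletion. Crustacean cardioactive peptide, which occurs throughout, barely registers the damage. Your steady second peptide could be equally uninformative.

1. Map both peptides by whole-mount double immunolabeling. Accept the second as a recovery control only if it occupies the same regions as the target.

2. Before extracting new organs, score whether the target-rich regions are intact. This matters most. Exclude organs on anatomy alone, report exclusions by stage, and specify amounts per organ or per pair.

3. Within one stage, compare complete organs with organs deliberately trimmed of those regions. If trimming reproduces your drop, unscored samples cannot demonstrate depletion.

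4. Compare verified intact organs from immediately before and after the molt. Stain a separate set to see whether the terminals are present but emptied.

5. Look for release directly in finely staged hemolymph samples. Confirm that the immunoreactivity co-elutes with synthetic peptide on HPLC, because nonspecific material inflates titers.

6. Calculate circulating amount = concentration × hemolymph volume, using 1 nM = 1 pmol/ml. This shows whether the store could supply the peak, but it ignores clearance and cannot give the fraction released.

If the target proves evenly distributed, or the organ reliably comes out whole at both stages, the concern is much smaller. Otherwise, unless you can verify that your existing samples were complete, report the amounts recovered, say that stage-dependent tissue loss could explain the difference, and give no percentage.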